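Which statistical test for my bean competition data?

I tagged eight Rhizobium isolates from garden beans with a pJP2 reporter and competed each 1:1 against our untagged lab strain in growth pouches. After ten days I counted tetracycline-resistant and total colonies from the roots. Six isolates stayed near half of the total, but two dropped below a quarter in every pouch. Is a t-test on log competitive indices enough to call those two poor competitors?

A colony appears on tetracycline only if its founder both belongs to your isolate and still has the plasmid. Nothing in the pouches selects for that plasmid, and some wild Rhizobium lose pJP2 readily despite its RK2 par locus. An equal competitor with half its cells cured would show up as a quarter of the total in every pouch. No t-test can tell that from losing the competition.

For all eight isolates, measure retention after about 20 generations in antibiotic-free broth and after ten days alone on beans. Plate without selection and patch at least 100 colonies onto tetracycline each time. Rely on the bean value, r.

Isolates with r near one need no adjustment. For the others, run strain-specific PCR on sensitive colonies from mixed pouches and return those cells to the right strain. Without PCR or fingerprinting, use resistant count divided by r as an approximation before subtracting. Severe loss calls for a repeat with a chromosomal tag checked against the parent.

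Then compute [p/(1−p)]/[p₀/(1−p₀)], with p₀ and p the corrected input and output shares, and test its logarithm.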